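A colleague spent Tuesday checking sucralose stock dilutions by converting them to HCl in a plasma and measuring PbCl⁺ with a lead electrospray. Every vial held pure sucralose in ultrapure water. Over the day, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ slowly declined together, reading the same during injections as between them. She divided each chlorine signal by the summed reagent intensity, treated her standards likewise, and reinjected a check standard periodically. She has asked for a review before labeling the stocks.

Her normalization is appropriate, and she can proceed with the ordinary checks.

Reagent ion ratios mislead when a matrix acid changes the identity of the reagent ions. Phosphorus, for example, yields phosphoric acid, which converts them to PbH₂PO₄⁺. Lead is selective for chloride, and that product probably still ionizes HCl. The original ions then fall about three times as far as the chlorine response, and dividing by them overcorrects.

These vials, however, contained only sucralose and water. They supplied no phosphorus or other matrix to drive such a conversion, and the samples matched the standards. Consistent with this, injections left the reagent signal unchanged. A slow decline of this kind points to drift in spray output or ion transmission, which should affect reagent and product ions in about the same proportion. Taking their ratio is the usual remedy.

She should complete the calculation as follows.

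1. Sum the three reagent ion intensities, including their hydrates, over the same time window used for each PbCl⁺ signal.

2. Divide PbCl⁺ by that sum for every blank, standard and sample.

3. Subtract the blank ratio, which accounts for background chloride from the lead solution.

4. Fit the standards' net ratios against chlorine concentration, and read the samples from that line, staying within its range.

5. Confirm that the check standard's ratio stayed within the laboratory's normal tolerance throughout the day. If it did not, recalibrate and repeat the affected injections.

6. Divide the molar chlorine concentration by three, since sucralose has three chlorine atoms, and multiply by any dilution factor.

There is no need for a matrix series or an additional suppression factor. Once the check standard passes, she can label the stocks with the values obtained.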